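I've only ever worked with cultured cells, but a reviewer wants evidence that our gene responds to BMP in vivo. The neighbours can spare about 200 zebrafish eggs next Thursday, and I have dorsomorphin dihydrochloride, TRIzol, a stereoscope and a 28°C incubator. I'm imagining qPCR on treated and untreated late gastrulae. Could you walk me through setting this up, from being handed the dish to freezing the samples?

I'd remove the chorions (the eggshells) first, since leaving them on can greatly weaken this salt's effect at 10 μM and give you a false negative. Get E3 medium, pronase and the fertilization time from your neighbours, and book their help, as dechorionating takes practice.

1. Rinse the eggs in E3. Using a wide-bore pipette, keep clear, evenly dividing ones.
2. Prepare three small glass dishes each of untreated and 10 μM dorsomorphin, with 3 mL E3 per dish. Use a 10 mM aqueous stock and check that the pH matches across groups.
3. At three hours after fertilization, put all the eggs in 0.5 mg/mL pronase in glass. When the first chorions collapse, wash gently three times in E3. Bare embryos tear on plastic or in air, so keep them submerged and use a fire-polished glass pipette.
4. At about four hours, add 20 embryos per dish with minimal liquid. Incubate at 28°C in the dark.
5. Collect at 80 to 90% epiboly, around eight to nine hours, when cells cover all but a small yolk plug. Match by stage, because delay alone changes expression.
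6. Transfer 10 to 12 embryos per dish into one tube, remove the liquid and add 500 μL TRIzol in the hood. Homogenize thoroughly with a pestle, leave five minutes and freeze at −80°C.
7. Keep the rest overnight. Shortened, twisted tails or missing ventral tail fin indicate BMP inhibition.

Include id1 or sizzled, which should fall, and two reference genes. If inhibition is weak, repeat at 20 to 40 μM, though off-target effects become likelier. For publication, aim for three independent clutches.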